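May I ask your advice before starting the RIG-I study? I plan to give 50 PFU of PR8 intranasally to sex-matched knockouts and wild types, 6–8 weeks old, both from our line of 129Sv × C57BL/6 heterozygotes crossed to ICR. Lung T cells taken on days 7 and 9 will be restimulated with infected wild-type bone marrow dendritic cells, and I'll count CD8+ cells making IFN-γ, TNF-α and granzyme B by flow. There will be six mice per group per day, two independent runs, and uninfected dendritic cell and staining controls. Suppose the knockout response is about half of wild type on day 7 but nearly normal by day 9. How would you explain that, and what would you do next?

If this result proved misleading despite clean controls, the first step to revisit would be restimulation. ICR mice are outbred, so H-2 haplotypes may segregate, and T cells can respond poorly to dendritic cells lacking their restricting molecules. Uninfected dendritic cells reveal alloreactivity but cannot reveal missed antigen recognition.

To create this pattern, however, mismatching would have to fall preferentially on day 7 knockouts in both runs while sparing day 9 knockouts. The RIG-I gene is on chromosome 4 and H-2 is on chromosome 17, so within shared litters mismatching should add scatter, possibly substantial, without following genotype. A fixed mismatch between separately bred groups should depress both days.

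Other background genes could alter response kinetics. Using the same line limits that risk, particularly with littermates, although 129-derived DNA flanking the deletion remains linked to it. A flanking variant producing a twofold effect is less likely than an effect of losing a principal influenza sensor.

The likeliest explanation is therefore a delayed CD8 response. Weaker early interferon signalling and dendritic cell activation would slow priming, while TLR7 and continued antigen exposure allow catching up. Wild-type stimulators place the defect in the infected animal, without showing that it is intrinsic to T cells.

The next work should use H-2-typed littermates and matched stimulators, with tetramers in H-2b animals to separate cell numbers from function. Lung viral titres, early interferon and draining-node dendritic cell activation over days 2–5 would test the priming explanation, and mixed marrow chimeras between matched animals would test for a T-cell-intrinsic contribution.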